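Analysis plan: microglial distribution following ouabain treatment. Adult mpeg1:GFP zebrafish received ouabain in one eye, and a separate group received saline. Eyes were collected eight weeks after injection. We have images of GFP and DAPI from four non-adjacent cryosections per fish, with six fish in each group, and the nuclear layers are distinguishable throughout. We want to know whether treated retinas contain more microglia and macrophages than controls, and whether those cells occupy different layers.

**Choice of marker.** An mpeg1 reporter can mislead during the first days after a destructive lesion. At 24–72 hours, many apparent macrophages lack mpeg1:mCherry, perhaps because recruits are slow to express it or activated cells turn it down. Such samples need L-plastin counts made regardless of reporter signal, with Mpx and H&E checks of identity. Our eyes were collected at eight weeks. L-plastin and mpeg1:GFP overlap completely by 14 days, so we will use the GFP images as they stand.

**Counting.** A scorer blind to treatment will count each intact nucleus surrounded by GFP-positive cytoplasm and record its layer. Isolated processes and engulfed nuclear fragments will be excluded. Density will be 100 × count / length in µm, measured along the base of the outer nuclear layer, because regenerated retina may differ in thickness.

**Comparison.** We will average sections to give one value per fish and report the group difference with its confidence interval. Layer proportions will also be summarised per fish. We will make no claim about whether cells were originally resident or recruited.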